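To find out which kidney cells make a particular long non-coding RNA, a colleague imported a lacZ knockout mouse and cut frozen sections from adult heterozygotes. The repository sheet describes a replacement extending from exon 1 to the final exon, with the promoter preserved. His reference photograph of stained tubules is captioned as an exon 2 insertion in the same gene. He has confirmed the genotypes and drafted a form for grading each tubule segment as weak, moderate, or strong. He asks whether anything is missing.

The photograph and the imported mice represent different alleles. The pictured allele retains the first exon and intron, whereas his has lost most of that region, so he cannot borrow its pattern. The distinction matters at Hotair, where an exon 2 replacement reports accurately and a near-complete replacement does not, although both keep the promoter and cause the same phenotype. Direct evidence of failure stops at that gene, and his line may well work.

He should confirm his breakpoints and look for validated staining from that exact allele. If none exists, he should run a pilot on a few heterozygotes, wild-type littermates, and a proven lacZ line. The wild types matter especially because kidney has endogenous galactosidase activity. His form also needs a category for no specific staining, or background could be graded as weak expression.

Next, he should probe age-matched wild-type kidneys for the RNA. If it is present and the positive control stains, blank heterozygotes point to the allele. He can then identify the cells by in situ hybridization or obtain the pictured line, keeping his own for functional work.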